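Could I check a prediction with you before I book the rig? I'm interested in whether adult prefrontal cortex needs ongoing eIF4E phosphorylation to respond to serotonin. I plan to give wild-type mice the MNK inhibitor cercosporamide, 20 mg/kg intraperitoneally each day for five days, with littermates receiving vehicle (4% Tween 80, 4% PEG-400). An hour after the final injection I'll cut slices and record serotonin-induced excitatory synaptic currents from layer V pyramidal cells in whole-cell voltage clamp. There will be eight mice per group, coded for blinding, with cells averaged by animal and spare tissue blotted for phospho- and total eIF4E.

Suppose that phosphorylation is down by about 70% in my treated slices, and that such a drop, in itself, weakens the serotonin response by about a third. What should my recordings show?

My first thought is about what this kind of experiment relies on. Treating an animal and then recording from slices works best for lasting changes, such as a gene deletion or altered synapse number, which survive hours in drug-free solution. Cercosporamide is a reversible inhibitor, so it could wash out and allow eIF4E to be rephosphorylated. To erase the effect, though, phosphorylation and synaptic function would both have to recover before recording. You are supposing a 70% reduction in the slices themselves, and protein changes accumulated over five days should reverse more slowly than the phosphate does. Blotting spare slices held as long as the recorded ones would cover this point.

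The recording method also comes largely from young rat cortex, and it needs healthy layer V cells with intact apical dendrites and local glutamatergic inputs. Adult mouse slices are less forgiving, but they retain that circuitry and the 5-HT2A-dependent rise in spontaneous currents. Cutting damage should affect both groups alike, so I would expect it to reduce cell yield without changing the proportional difference.

I also wonder about other targets, since cercosporamide is not perfectly selective for MNKs. To change the prediction, another action would have to persist in washed slices and shift this response by an amount comparable to a third. I have no specific reason to expect that, although it limits how firmly the drug alone can assign the mechanism to eIF4E.

I would expect your treated mice to show a serotonin response about two thirds of that in vehicle littermates, seen mainly as a smaller rise in spontaneous excitatory current frequency over each cell's baseline. For illustration, if serotonin adds 12 events per second in controls, it should add about 8 after treatment, with some overlap between animals. I would book the rig.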